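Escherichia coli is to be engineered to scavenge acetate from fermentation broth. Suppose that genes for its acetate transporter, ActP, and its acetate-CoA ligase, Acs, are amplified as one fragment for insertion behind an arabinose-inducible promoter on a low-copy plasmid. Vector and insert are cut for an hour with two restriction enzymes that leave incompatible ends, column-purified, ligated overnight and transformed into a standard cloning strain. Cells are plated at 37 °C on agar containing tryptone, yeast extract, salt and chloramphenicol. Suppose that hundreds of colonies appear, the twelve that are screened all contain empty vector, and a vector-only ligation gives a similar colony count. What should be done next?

Your vector-only ligation gives about as many colonies as the real one, so the vector preparation can account for essentially the whole plate without any insert. Twelve empty clones do not show that recombinants are absent, either. If one colony in twenty were correct, you would still miss them in twelve picks more than half the time.

It is tempting to blame toxicity, because excess ActP could stress the membrane, Acs consumes ATP and coenzyme A, and your plates have no added glucose to repress the promoter. However, the arabinose promoter is fairly tight without inducer, the plasmid is low-copy, and both proteins are native to the host. More decisively, a toxic insert cannot create hundreds of colonies in a ligation that never contained it. Toxicity remains possible, but nothing here calls for a different strain, temperature or medium.

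Poor cutting near the ends of the PCR product would reduce the number of recombinants, but it cannot explain the control plate either. You would only be able to judge that once the background was gone.

That leaves the assumption that incompatible ends prevent the vector from closing. They do so only if both enzymes have cut and the excised piece has been removed. A column retains uncut plasmid, singly cut plasmid and any excised piece longer than a few dozen bases. Uncut circles transform very efficiently, and singly cut molecules close on themselves far more readily than two separate fragments join. Even at a modest ten million colonies per microgram, just 0.1% left uncut in 50 nanograms would give 500 colonies.

I am fairly confident that carried-over or reclosed vector is your immediate problem, so remake the vector. Digest it for longer, confirming in single digests that each enzyme cuts, then dephosphorylate it and gel-purify the linear backbone. Repeat the ligation beside a vector-only control with the same strain and plates, and resume screening once the insert plate clearly outnumbers that control.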